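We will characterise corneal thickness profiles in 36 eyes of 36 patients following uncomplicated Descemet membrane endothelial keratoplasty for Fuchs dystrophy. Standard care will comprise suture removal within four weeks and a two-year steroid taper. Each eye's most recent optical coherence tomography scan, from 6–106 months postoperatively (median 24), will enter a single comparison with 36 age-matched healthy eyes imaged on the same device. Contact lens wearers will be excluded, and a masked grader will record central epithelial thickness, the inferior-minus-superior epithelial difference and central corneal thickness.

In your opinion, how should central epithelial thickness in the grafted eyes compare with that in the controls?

The epithelium renews itself over roughly one to two weeks, and its thickness largely reflects the surface beneath it. In Fuchs dystrophy it swells because the endothelium fails. A working graft removes that cause, while adding almost no tissue and leaving the central anterior stroma uncut.

Your wide range of scan times deserves thought, because pooling could blend healing corneas with settled ones. However, most oedema clears within weeks to three months, and your earliest scan comes at six months, long after suture removal. To shift the group mean by even 2 µm, a quarter of the eyes would need to remain about 8 µm abnormal, which is implausible after uncomplicated surgery. Slow stromal remodelling can continue, but should have little effect on central epithelium. Plotting thickness against time since surgery would reveal any appreciable drift.

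About half the eyes may still be receiving steroid drops, and some may retain subepithelial fibrosis from advanced disease. Either could alter the surface, but low-dose drops should have a small effect, and patchy fibrosis is more likely to widen the spread than move the mean. Age matching, a shared device and exclusion of contact lens wearers cover the main remaining differences.

I would expect central epithelial thickness to be essentially the same in both groups, roughly 50–55 µm depending on the device, with means probably within 1–2 µm of each other. Your single pooled comparison is reasonable for that question.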